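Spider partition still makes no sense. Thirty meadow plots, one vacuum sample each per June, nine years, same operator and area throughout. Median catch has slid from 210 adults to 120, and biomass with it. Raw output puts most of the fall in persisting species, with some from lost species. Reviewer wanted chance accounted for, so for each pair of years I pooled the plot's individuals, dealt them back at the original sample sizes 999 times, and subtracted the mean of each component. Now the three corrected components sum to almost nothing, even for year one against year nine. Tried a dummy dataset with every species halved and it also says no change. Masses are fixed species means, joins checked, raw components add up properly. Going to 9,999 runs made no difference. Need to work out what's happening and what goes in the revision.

My null model contains the decline. Dealing back 210 and 120 individuals builds the fall in abundance into every shuffle, so subtracting the mean removes it. The corrected sum only reflects change in mean mass per spider, which is why halving every species gives zero and extra runs can't help. Pooling also mixes real turnover into the baseline, so I need to estimate noise within years.

For the revision:

1. I'll report the raw partition, with 95% intervals from bootstrapping whole plots.

2. For chance, I'll randomly split each sample's N spiders into halves A and B, drawing A's size from a Poisson with mean N/2 and leaving neither empty. Partitioning A against B, and B against A, gives lag-zero controls. I'll compare years using those same halves, A with A and B with B, from several starting years, reporting biomass per half-sample.

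3. I'll regress each component on lag, including the controls, with random effects for plot and both years, looking for departures from lag zero. To avoid pseudoreplication, I'll fit 1,000 random subsets using each plot-year only once, and report the median and 2.5th and 97.5th percentiles. Clumping can make halves understate noise, so I'll refit without the controls and check against true replicates if possible.

4. I'll keep the original shuffle as a separate test of whether species losses exceed those expected from catching fewer spiders. That needs each component checked, since they can cancel in the sum.

5. I'll rerun the halved dummy first. Between-year components should sum to a 50% fall on average, and controls to zero.

I'll tell the reviewer that fixing sample sizes removes the effect being measured, and that "lost" means undetected. Showing all nine years will also guard against one unusual June driving the conclusion.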